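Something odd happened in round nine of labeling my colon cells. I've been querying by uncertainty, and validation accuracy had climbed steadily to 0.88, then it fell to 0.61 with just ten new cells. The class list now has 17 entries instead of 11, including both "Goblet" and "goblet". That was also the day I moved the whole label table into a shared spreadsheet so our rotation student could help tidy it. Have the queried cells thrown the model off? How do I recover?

The queried cells are very unlikely to be the cause. The label table was almost certainly altered in the spreadsheet: "Goblet" and "goblet" count as separate classes, and the other extras are probably case variants, trailing spaces or synonyms. Correct predictions then get scored as wrong. A drop this large could also mean that a column was sorted on its own, separating labels from their barcodes.

Save a copy of the sheet, then recover the round eight table from your files or the earliest spreadsheet version. Join old and new by barcode and list every changed label, including the validation cells. Spelling variants mean a naming problem, whereas cells switching to unrelated types mean scrambled rows. Check for missing or duplicated barcodes too.

The safest repair is to retrain on the round eight table with the same seed, confirm about 0.88, and then append the ten new cells using your original 11 names. If accuracy falls only then, check those labels and how they were joined. Without an old copy, map the 17 names back to 11 and check each class against its markers, such as MUC2 for goblet cells. Discard any queries suggested by the broken model.

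From now on, use a dropdown for labels, lock the barcode column, save a snapshot each round, and have your script reject unknown classes. Any real corrections your student made can be reapplied after review.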